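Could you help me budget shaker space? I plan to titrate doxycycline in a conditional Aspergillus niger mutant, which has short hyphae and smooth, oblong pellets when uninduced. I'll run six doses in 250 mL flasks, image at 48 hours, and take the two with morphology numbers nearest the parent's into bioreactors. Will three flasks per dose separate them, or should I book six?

Before counting flasks, look at what you are ranking on, which is a single index built from measurements that can move independently. When one pushes such an index up and another pushes it down, a large response comes out near zero. People who film crawling worms see this when they add up body bends: undulation rises while turning falls, and the sum hardly changes.

Your two opposing terms are aspect ratio and solidity. In A. niger, partial rescue can bring normal hyphae back on only parts of the pellet surface. The ragged edge can cost as much in solidity as the rounder shape gains, so morphology number may stay level. Six flasks would just estimate that level more precisely, and you might still scale up the wrong doses.

Start with three per dose, plus the parent at each dose. Plot every measurement separately, and choose on the gaps from the parent in diameter, aspect ratio and pelleted percentage (100 × pellet area / total fungal area). Check the edges microscopically before holding low solidity against a dose. Book more flasks if the flask-based intervals on those individual gaps leave your leading doses unresolved.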